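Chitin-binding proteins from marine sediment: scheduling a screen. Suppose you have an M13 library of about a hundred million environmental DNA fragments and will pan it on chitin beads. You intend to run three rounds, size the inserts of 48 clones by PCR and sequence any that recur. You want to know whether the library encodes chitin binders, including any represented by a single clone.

Likely trouble: Three rounds may yield no recurring inserts even when selection is working. With T7 on mucin-coated wells, a fucose-binding clone at one in 10⁸ takes six or more rounds to reach about 10%. Earlier on, it is easily missed in a few dozen picks. That rate isn't established for M13, beads or chitin, so measure your own.

Check: Dilute phage displaying a known chitin binder into insertless phage at several ratios, down to one in 10⁸. Pan exactly as you will pan the library. Follow the binder by PCR of individual clones after every round, and note when it reaches about 10%.

If the control never appears: Review how the target is presented, the washing and the elution before screening the library.

If the control rises quickly: Keep the long schedule, since unknown binders may be slower.

Action: Plan at least six rounds and continue through early negative picks. Sequence recurring inserts and test their purified proteins. Book eight rounds, with more if the control needs them.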